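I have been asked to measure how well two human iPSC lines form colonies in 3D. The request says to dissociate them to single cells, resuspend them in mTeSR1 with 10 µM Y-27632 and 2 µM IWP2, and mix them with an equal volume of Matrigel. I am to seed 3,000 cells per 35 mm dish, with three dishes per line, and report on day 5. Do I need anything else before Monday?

A colony count reflects how many cells survive seeding, so it depends on the medium as well as the line. I know this causes trouble in Essential 8, which has no albumin. Single cells scattered through Matrigel in that medium die despite Y-27632, and I would seed them with 1% serum albumin as well, or use 10% CloneR in place of both. Labs disagree about that benefit, so if we ever moved to E8, I would check it with and without albumin.

These cells, though, are going into mTeSR1, which already contains albumin. With the Y-27632 in the request, both ingredients are covered, and I have nothing to add or order.

I will follow the request as written. I'll mix 100 µL of suspension with 100 µL of Matrigel, give it 30–60 minutes at 37°C, and cover it with 3 mL of medium, keeping IWP2 in throughout. On day 5, I'll calculate 100 × colonies / 3,000 for each dish and report each line's mean percentage and spread.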